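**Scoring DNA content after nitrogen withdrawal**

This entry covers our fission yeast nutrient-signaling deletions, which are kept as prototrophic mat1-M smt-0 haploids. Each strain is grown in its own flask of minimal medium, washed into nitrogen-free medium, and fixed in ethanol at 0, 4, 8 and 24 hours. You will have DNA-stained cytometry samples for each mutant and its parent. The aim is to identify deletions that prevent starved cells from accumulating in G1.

1. **Read the genotype to decide whether the stocks are suitable.** Starvation profiles can mislead in meiotic experiments on ordinary h⁺/h⁻ diploids, because some cells express only one mating type or mate. Those experiments need nonswitching parents and selection for both mat1 alleles. Our stocks are haploids of one fixed mating type, cultured separately. They have no partners, and G1 arrest does not require both mating types, so use them as they are.
2. **Gate on single cells.** Two G1 cells stuck together would otherwise be counted as one 2C cell.
3. **Locate the peaks with the parent.** Growing haploids read mainly as 2C, and starvation produces a 1C peak, so the first and last samples provide your references.
4. **Divide the 1C count by the total single-cell count at each time.** Comparing whole time courses helps to distinguish slow arrest from failed arrest.
5. **Inspect the cells and repeat with independent cultures.** A mutant that dies or fails to separate can also lack a 1C peak.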